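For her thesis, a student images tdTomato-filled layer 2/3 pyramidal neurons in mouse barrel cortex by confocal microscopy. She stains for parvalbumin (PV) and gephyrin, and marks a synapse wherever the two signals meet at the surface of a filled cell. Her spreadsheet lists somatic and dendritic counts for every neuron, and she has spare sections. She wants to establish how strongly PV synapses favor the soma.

**1. How do her numbers arise?**

Each count reflects the synapses present multiplied by the fraction showing gephyrin, plus accidental matches. That fraction is roughly nine tenths on dendrites but only two thirds to four fifths on somata. Her soma/dendrite ratio therefore loses about a tenth to a quarter of its value.

**2. How should she score the spare sections?**

She should stain for PV, synapsin and GABA-A receptor α1, and drop the gephyrin requirement. A synapse is then a synapsin-containing PV bouton touching the fill, opposite surface α1 on that same neuron. She can begin by allowing 0.15 µm between edges in 3D, vary her background-based thresholds, and present counts both with and without receptor confirmation.

**3. Could she simply rescale her spreadsheet?**

No. Gephyrin coverage differs between cells, and the typical values are only loosely established. Even α1 needs checking. She should identify some synapses independently, ideally by electron microscopy, and measure somatic and dendritic detection rates separately. She then subtracts chance matches, estimated by shifting the receptor channel, and divides each remainder by the corresponding rate.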